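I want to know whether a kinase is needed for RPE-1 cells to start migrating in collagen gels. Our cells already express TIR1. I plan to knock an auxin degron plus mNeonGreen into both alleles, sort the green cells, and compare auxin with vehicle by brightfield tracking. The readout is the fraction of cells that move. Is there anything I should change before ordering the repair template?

Leave out the mNeonGreen. You don't need to see the kinase, and a fluorescent fusion can partly disable it. If migration needs high kinase activity, your vehicle cells will already behave like a knockdown. Auxin can then remove the protein completely with no further drop in movement, even while less demanding phenotypes respond well.

1. Fuse only a linker, a minimal degron and a short epitope such as HA to the kinase.
2. Enrich edited cells with a separately expressed drug marker, or sort on transiently expressed fluorescent Cas9. Then clone and genotype both alleles.
3. Confirm depletion by anti-HA immunoblot, using a time course to choose the treatment length.
4. Run the untagged TIR1 parent and the tagged line side by side, each with vehicle and auxin, in at least three biological replicates. Use your collagen assay, since passing a growth test or moving well on plastic does not validate the line for it. Keep scoring the fraction moving, because the cells that still move may do so at normal speed.
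5. Call the untreated parent's value P, the tagged line's vehicle value V and its auxin value I. The tagging cost is 1 − V/P, and the depletion effect is 1 − I/V. You want a cost near zero and no auxin effect on the parent.
6. If V is well below P and I resembles V, don't call the kinase dispensable. Move or shrink the tag, or use an independent perturbation.

The evidence that tag size is to blame is thin, and small tags can do harm too, so keep the parental comparison whatever you build. Many fluorescent fusions work, and one that passes needs no replacement. But you haven't built anything yet, and easier sorting is a poor reason to risk the very difference you want to measure.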